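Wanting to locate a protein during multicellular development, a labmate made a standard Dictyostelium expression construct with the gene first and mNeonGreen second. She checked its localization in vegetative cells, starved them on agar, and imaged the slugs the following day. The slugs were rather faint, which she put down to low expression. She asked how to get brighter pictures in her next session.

Most people would first try another promoter. That is unlikely to be enough, because coaA evens out expression in slugs compared with act15 without restoring mNeonGreen. Achilles remains bright under either promoter, which points to the tag itself. When mNeonGreen forms the C-terminal end of a protein, most of its fluorescence can disappear during development, however good the vegetative cells looked.

Her effort is better spent on the coding region. Provided the protein tolerates a tag at its N-terminus, she should move mNeonGreen to the front, add a linker, and finish with her gene and the stop codon. Otherwise she should keep the present order and swap in Achilles, which is also the choice for an unfused control.

This advice rests on few constructs, with reversal demonstrated for Lifeact alone, and other groups' results vary. To test it, she should image the original, reversed and Achilles versions using one vector, promoter and set of microscope settings. After subtracting background, she should express each construct's median slug signal as a fraction of its vegetative median, and reject any that falls far short of Achilles.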